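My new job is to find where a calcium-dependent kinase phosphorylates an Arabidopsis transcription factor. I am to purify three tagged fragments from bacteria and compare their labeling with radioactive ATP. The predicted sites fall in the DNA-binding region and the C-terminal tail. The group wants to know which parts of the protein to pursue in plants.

Suppose the tail lights up and the DNA-binding fragment doesn't. I'd be tempted to pursue only the tail, but its brightness tells me nothing about the other sites. A bacterial fragment can also be negative even though a shorter piece of it is a good substrate. That is known for Aurora B and one pair of worm kinesin fragments, so I need to check whether it applies to my plant kinase.

For any blank fragment with predicted sites, I'll clone a smaller piece around those sites and run it beside its parent at equal loading. I'll need a known substrate, plus inactive-kinase, tag-only and no-substrate lanes, and I'll count only bands absent from those three. Folded full-length protein goes in too, if I can make it.

If both pieces label, I'll keep the region and question my first assay. If neither does while the known substrate works, I'll rank it lower but leave it open. If only the smaller one labels, I'll map the residue and pass it on as a candidate to be confirmed in native protein.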